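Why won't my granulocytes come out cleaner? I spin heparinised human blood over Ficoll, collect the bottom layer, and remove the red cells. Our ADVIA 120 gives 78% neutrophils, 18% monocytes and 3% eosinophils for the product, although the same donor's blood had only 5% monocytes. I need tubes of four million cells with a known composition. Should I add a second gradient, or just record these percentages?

Best answer: Stain a cytospin before you change the separation. Many of those monocytes are probably neutrophils. Monocytes mostly stay at the Ficoll interface, so enrichment in the bottom layer would be odd. Meanwhile, isolation prompts neutrophils to discharge myeloperoxidase, the very thing the ADVIA stains to identify them. Once dim enough, they land in its monocyte gate. Another gradient adds handling and could make the printout worse.

Pull up the blood and product cytograms side by side. If the neutrophil cluster has slid left on the peroxidase plot but still sits in its usual place on the baso plot, you are seeing degranulation. Look at the baso polymorphonuclear percentage too. It should be near the true sum of neutrophils and eosinophils, so a value far above your reported 81% points to mislabelling. This check is worth doing because the effect is not widely documented and has no established rate.

For each future preparation, do this:

1. Save a count and differential from the blood before diluting it. Those numbers describe the donor.
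2. Use one gentle separation, steady timings and as few washes as practical.
3. Use the product's baso-channel total, which does not depend on peroxidase. If it reads eight million per mL, four million divided by that gives 0.50 mL per tube. Do not use the product's automated percentages, even from a run without flags.
4. Identify the cells under the microscope on the cytospin, or by flow with lineage antibodies. Flow is better for quantifying a small monocyte contamination, as a 400-cell count leaves a 6% estimate uncertain by about 2.3 points either way.
5. Multiply those fractions by four million, and write the identification method on the sample sheet.

Don't borrow the whole-blood percentages for your tubes. The gradient exists to change those proportions, and the baso channel cannot fill the gap because it lumps monocytes and lymphocytes together.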